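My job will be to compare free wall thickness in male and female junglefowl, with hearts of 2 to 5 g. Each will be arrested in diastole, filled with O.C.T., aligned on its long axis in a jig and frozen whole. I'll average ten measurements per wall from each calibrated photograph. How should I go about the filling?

Oblique cuts exaggerate thickness, as anyone would remind me, but the jig takes care of alignment.

What gives me pause is that the filling changes state after I have judged the fit. Anything mostly water grows on freezing, and a wet membrane around it is hardening at just the time it needs to yield. Looking intact at room temperature is then no guarantee.

That is probably why O.C.T. can split the thin right ventricular wall. If I aimed for a lifelike end-diastolic shape, I could discover the damage only at the cryostat. And if the thinnest walls tore most readily, excluding them would push my averages upward.

I can't calculate a safe amount from the expansion of ice. The practical finding is that even one predicted stroke volume can burst the wall, whereas half keeps it whole and the chambers distinct. An end-diastolic target is about three times too much. So I'll weigh each heart and give each ventricle 0.5 × 0.175 × M^1.05 mL, with M in grams: 0.18 mL at 2 g and 0.47 mL at 5 g. I'll section a few spares first, reduce the fraction if I see splits or escaped medium, and hold it constant across the sexes.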